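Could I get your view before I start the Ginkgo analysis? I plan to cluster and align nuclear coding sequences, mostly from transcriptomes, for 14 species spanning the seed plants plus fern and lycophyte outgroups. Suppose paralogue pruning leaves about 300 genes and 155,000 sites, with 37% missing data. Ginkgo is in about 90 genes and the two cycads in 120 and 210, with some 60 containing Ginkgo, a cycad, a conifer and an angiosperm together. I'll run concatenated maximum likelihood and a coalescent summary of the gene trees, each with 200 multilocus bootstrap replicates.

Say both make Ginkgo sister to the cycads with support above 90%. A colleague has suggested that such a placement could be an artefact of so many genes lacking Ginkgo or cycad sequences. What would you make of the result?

I'll trace where the evidence for this branch could get lost. A gene first drops out because it wasn't expressed or assembled, or because paralogue pruning removed it. Those losses mostly reflect tissue, sequencing depth and duplication, and I see little reason for them to select genes favouring one position of Ginkgo.

The surviving sequences then enter the concatenated matrix, where likelihood treats absent bases as unknown. Shared gaps therefore don't count as shared characters. Patchiness can still mislead when the relevant taxa barely overlap, or when it aggravates a poorly fitting model. Here, though, some 60 genes contain Ginkgo, a cycad, a conifer and an angiosperm together. At about 500 sites per gene, that is roughly 30,000 sites bearing directly on the question. I'd worry if there were only a handful of such genes, but this is substantial overlap.

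On the coalescent route, a gene tree without Ginkgo says nothing directly about its position, provided the summary method handles missing taxa properly. The informative genes still have to favour the pairing. Their scarcity would mainly add noise and lower support, so losing the others is unlikely to manufacture support above 90%. The two methods share their input, but they use it differently enough that agreement makes a quirk of the patchy matrix, or a few dominant long genes, less plausible.

I would take the result as good nuclear evidence that Ginkgo is sister to the cycads, and regard a missing-data artefact as unlikely. To answer your colleague, I'd report the overlap and rerun both analyses on those 60 genes. I'd expect the same placement, perhaps with somewhat lower support.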